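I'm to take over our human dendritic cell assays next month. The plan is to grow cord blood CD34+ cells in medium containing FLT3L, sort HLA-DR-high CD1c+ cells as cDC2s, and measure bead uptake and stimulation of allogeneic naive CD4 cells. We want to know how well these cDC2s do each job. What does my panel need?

The usual approach treats the sorted gate as one cell type, but bulk readouts can't tell me whether the cells eating beads are the ones stimulating T cells. In mouse FLT3L marrow cultures, roughly half the cDC2 gate can be CD115+ CX3CR1+ DC-lineage precursors, with higher uptake than cDC2s and weak priming. That isn't established for human cells, so I'll check mine.

I'll add CD115, CX3CR1 and CD83 to one unstimulated culture, blocking Fc receptors for 20 minutes and staining for 30 at 4°C, with fluorescence-minus-one controls.

If few gated cells are double-positive, I'll verify the antibodies on fresh monocytes and leave the gate alone. If many are, I'll sort double-positive, double-negative and unsplit cells and compare their uptake, priming and survival.

Should uptake and priming fall mainly in different fractions, I'll try CD115− CX3CR1− cells first as my cDC2s, use CD83 to tell mature from immature, and report each fraction separately. I'll order the three antibodies before starting the culture.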